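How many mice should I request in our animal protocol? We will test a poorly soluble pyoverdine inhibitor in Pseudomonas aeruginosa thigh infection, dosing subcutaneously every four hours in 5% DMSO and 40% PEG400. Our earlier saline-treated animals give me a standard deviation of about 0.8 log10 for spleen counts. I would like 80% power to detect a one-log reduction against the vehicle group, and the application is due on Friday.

The number depends on your vehicle, so settle that first. Your baseline comes from saline-treated mice, but the planned solvent inhibits P. aeruginosa and can lower spleen counts even when injected far from the infection. Part of your one-log window could disappear in both groups.

For a two-sided 5% test, mice per group ≈ 16 × (SD ÷ difference)². Your figures give about 11. If the solvent left only half a log to detect, you would need about 41, and if it left nothing, no number would help.

Write the application in two stages. First, formulate in 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin, check growth curves for slowing, and pilot that vehicle against equal-volume saline in infected mice with your exact regimen. Existing evidence is too narrow to predict either vehicle's effect in thigh infection. If the shift is small relative to one log, run about 12 per group for drug, vehicle and saline. If DMSO/PEG400 proves indispensable, minimize total exposure, pilot it likewise, and recalculate using the remaining window and the pilot's variability.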